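A strong local response fades when it is combined with weaker or contrary ones.

In sequence learning, people respond more slowly when a practised pattern of targets is swapped for another. They soon start adapting, so a mean taken over the whole replacement period probably makes the first disruption seem too mild.

In nematode locomotion, body curvature comes from both rhythmic waves and steering. One tends to grow as the other shrinks, so a neuron's activity can accompany a marked shift between them while summed curvature hardly moves.

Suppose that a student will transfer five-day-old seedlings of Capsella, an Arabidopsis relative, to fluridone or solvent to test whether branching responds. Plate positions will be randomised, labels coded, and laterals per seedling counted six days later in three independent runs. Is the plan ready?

Match what each measurement merges.

| Measurement | First component | Second component |
|---|---|---|
| Mean response time | Early disruption | Later adaptation |
| Summed curvature | Waves | Steering |
| Final lateral count | Root made before transfer | Root made afterwards |

If the root's components diverge, the student could report a weak response where there are two strong ones.

They do diverge in Arabidopsis. Older root gains laterals, apparently from temporary auxin excess, while newer root loses them, so increased density reflects more than stunting. Capsella needs checking, and the plan needs amending. Mark tips at transfer, image daily, and compare each zone's counts and lengths with matching controls, starting around days three to four. Keep both zones, since new growth alone cannot reveal the gain.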